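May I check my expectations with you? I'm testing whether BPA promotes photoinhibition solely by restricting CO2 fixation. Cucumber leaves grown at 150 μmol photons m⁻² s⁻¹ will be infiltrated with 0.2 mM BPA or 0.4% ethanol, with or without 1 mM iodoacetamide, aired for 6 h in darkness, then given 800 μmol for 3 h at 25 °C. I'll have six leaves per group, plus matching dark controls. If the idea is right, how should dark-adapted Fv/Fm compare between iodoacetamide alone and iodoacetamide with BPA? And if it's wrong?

Your comparison depends on iodoacetamide stopping CO2 fixation while leaving room for further damage. Inhibition is easy in isolated chloroplasts, whereas an intact leaf adds barriers and competing thiols. If much fixation survived, BPA could restrict the remainder and appear to have a second mechanism. However, infiltration bypasses the cuticle, and six hours is ample for an irreversible inhibitor to act, so I would expect little residual fixation. The airing also lets the flooded air spaces clear.

I also considered whether iodoacetamide and light could drive Fv/Fm so low that an extra BPA effect would be hidden. That would need values down around 0.1 to 0.2. Your light is about five times growth irradiance, but it is well below full sun, lasts only three hours, and comes without the chilling to which cucumber is sensitive. My rough expectation is a fall from 0.8 to somewhere around 0.4 to 0.6, leaving room for more. Your iodoacetamide-only group will show that margin directly.

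If your idea is right, Fv/Fm should be about the same with iodoacetamide alone and with iodoacetamide plus BPA, both below the illuminated ethanol control. BPA alone should also lower it in the light, while the dark controls stay near 0.8. If BPA promotes photoinhibition by an additional, independent route, the combination should fall below iodoacetamide alone, and any matching drop in darkness would point to light-independent damage. Equal values would therefore support your idea, without excluding an action on something that blocked fixation already suppresses, such as photosystem II repair.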